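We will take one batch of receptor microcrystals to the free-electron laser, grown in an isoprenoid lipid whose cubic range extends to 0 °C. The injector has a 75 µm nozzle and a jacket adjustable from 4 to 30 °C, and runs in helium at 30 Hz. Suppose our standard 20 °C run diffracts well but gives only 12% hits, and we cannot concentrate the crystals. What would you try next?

With concentration fixed, you are left with the amount of material that each shot samples. For an extruded paste, the outlet only partly decides this. It also matters whether the paste falls away or lingers, and temperature can shift that balance.

At 20 °C your stream should snap off regularly under the pulses, keeping the path through it short. If you regard that width as fixed, or avoid the cold because uneven flow looks wasteful, you may go home with an incomplete dataset.

I would set the jacket to 4 °C. Your lipid stays cubic there but probably stiffens, so it can come out wider and build into lumps that hold more crystals in the beam. The evidence is slim, but hits may nearly double without a nozzle change. Film the interaction point with the beam on, since offline extrusion understates the widening, and average dozens of diameters at each temperature. For a cold-to-warm ratio r, your predicted hit fraction is roughly 1 − exp(−0.13r), which a short pilot can correct. Expect the indexed share of hits to slip, probably from multiple crystals, and stay cold if indexed frames per collected frame rise.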